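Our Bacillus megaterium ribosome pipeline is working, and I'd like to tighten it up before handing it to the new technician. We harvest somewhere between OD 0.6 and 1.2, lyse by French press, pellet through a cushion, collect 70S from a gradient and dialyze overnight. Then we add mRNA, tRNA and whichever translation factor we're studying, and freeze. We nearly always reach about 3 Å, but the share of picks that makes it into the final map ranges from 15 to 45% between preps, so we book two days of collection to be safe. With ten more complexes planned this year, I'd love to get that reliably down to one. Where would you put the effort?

I'd put the effort into the harvest first. OD 0.6 to 1.2 can span the onset of slower growth, when Bacillus accumulates hibernation promoting factor (HPF). It blocks the mRNA and tRNA sites and pairs ribosomes into 100S dimers. HPF-bound monomers will end up in your 70S cut and can probably capture a partner later, so even a clean peak from exponential cells may give dimers on the grid.

Before changing anything, spend an afternoon comparing your best and worst datasets against harvest OD, noting where the picks were lost. Also count pairs with a consistent 30S to 30S contact in a few micrographs, since dimers can be picked off center and discarded as junk. HPF-bound or paired ribosomes implicate growth or HPF carryover, free subunits suggest handling, empty 70S suggests poor complex formation, and true junk points to grids or picking. Let that reorder these priorities:

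1. Fix the growth protocol. Use the same medium and baffled flasks filled to one fifth, inoculate from an exponential starter, and harvest at OD 0.5 to 0.6. Chill quickly over ice, since cells waiting warm and unaerated become stressed.

2. Standardize the purification. Keep gradient loads and cuts constant, and save every trace. If endogenous factors persist, include 0.5 M ammonium chloride in the cushion. The fallback is to separate subunits at about 1 mM magnesium and reassociate them at 15 to 20 mM. If dimers remain a major loss, consider an hpf deletion strain.

3. Replace overnight dialysis with a quick buffer exchange, then flash freeze single-use aliquots. Run one thawed aliquot on an analytical gradient to catch dimers or subunits that appeared after purification.

4. Drive complex formation. Warm the ribosomes for 10 minutes at 37 °C, then start with two to fourfold mRNA and tRNA and five to tenfold factor.

5. Qualify each batch with one standard complex. Process a few hundred screening movies and require, say, 35% usable picks before booking a single day.

The biggest saving may be making one or two large, validated batches for the whole year, since each complex needs only tens of picomoles. One day at 35% gives you more good particles than two days at 15%, so you only need to reproduce your better preps.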